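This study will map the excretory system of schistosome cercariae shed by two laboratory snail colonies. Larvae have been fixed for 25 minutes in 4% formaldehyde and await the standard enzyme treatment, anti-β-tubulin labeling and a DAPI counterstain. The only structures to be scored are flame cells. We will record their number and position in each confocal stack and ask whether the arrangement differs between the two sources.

We will digest as usual for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBS containing 0.3% Triton X-100, then post-fix for 10 minutes in 4% formaldehyde. Protease becomes a problem when nerves must be seen, because it impairs synapsin staining and often eliminates neural tubulin signal. Our outcomes involve only flame cells, whose cilia stay bright and are labeled more selectively after digestion. The standard preparation therefore stands. Both groups will be processed together, and counts and positions will be scored blind to colony and compared.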